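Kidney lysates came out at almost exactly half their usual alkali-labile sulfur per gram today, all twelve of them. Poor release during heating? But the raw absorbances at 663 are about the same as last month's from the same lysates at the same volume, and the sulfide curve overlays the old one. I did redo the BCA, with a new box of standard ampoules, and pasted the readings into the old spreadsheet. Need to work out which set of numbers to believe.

Last month's numbers are the better bet, and the new BCA is the suspect. Poor release would have lowered A663, but the same lysate volumes gave the same absorbances on the same curve. The sulfur hasn't changed, so the protein figure I'm dividing by, or a factor in the calculation, must have.

There are three possibilities, likeliest first:

1. The new ampoules are a different concentration. If they're 1 mg/mL and my spreadsheet still assumes 2 mg/mL, every protein result doubles and sulfur per gram halves exactly. I'll compare the labels, enter the true concentrations and recalculate, with no rerun needed.
2. The old spreadsheet doesn't match today's layout or dilution. It might apply a tenfold factor to lysates I diluted fivefold, or I may have pasted a twofold standard series one row out. Working one sample by hand from the raw readings will expose that.
3. I made the standards half strength, or loaded twice as much lysate. Either needs a fresh BCA.

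After reading the ampoule label, the quickest check is to compare the raw A562 values from both runs. If the new standards give about half the blank-corrected signal while the lysates read as before, it's the standards. If both match last month's, it's the spreadsheet. If only the lysates are higher, it's their dilution or volume. BCA color varies with incubation time and temperature, so if everything has shifted, I'll need a direct comparison.

For that, I'll run the new standard beside an old ampoule or independent BSA, with three of the lysates at two dilutions. I can also check the stock at 280 nm, where 1 mg/mL BSA reads about 0.67 in a 1 cm cell. Checking the old stock or its records matters too, in case last month's assumed concentration was the wrong one.

I'll hold today's per-gram values until that's settled, and make stock concentration and dilution required entries in the sheet. The sulfur assay doesn't need repeating.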